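# Mouse kidney reads high in a placental alkaline phosphatase assay without any reporter

When mapping promoter activity with AAV-delivered human placental alkaline phosphatase, the usual assay heats homogenates at 65 °C for one hour, then measures 4-methylumbelliferyl phosphate (MUP) hydrolysis with L-homoarginine present. Both treatments suppress endogenous phosphatases, so it is natural to credit the remaining activity to the reporter. Yet kidney reads high across treatment groups, even in mice given only PBS, which can make a specific promoter look leaky. The size of this background is less certain. Fixed kidneys from the same vector-treated mice show no detectable reporter staining with nitroblue tetrazolium and X-Phos, whole or in sections.

The background comes from something other than the reporter. A heat-stable mouse alkaline phosphatase is a possible but unproven source, and incomplete suppression of the ordinary kidney enzyme also fits. Why homogenates read high while fixed tissue does not stain is unknown.

The caveat applies to male C57BL/6 mice 21 days after PBS, AAV6.2FF or AAV9, given intraperitoneally or by combined intraperitoneal, intranasal and intramuscular routes. Brain, heart, lung, liver, pancreas, spleen and skeletal muscle show no comparable background, and the usual interpretation still holds wherever vehicle controls read low. Don't assume that kidney is free of background in females, at other ages, in other strains or species, or under other assay conditions.

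1. Check your setup by running kidney and liver homogenates from about three untreated or vehicle mice at 30 µg protein per well, with a buffer blank and placental phosphatase standards. If kidney slopes are as low as liver and the blank, treat kidney like any other organ.

2. In the experiment itself, assay vehicle kidneys alongside treated ones. Buffer blanks and other organs cannot reveal kidney background.

3. Fix part of each kidney in paraformaldehyde and stain it, alongside vehicle kidney and a known positive tissue.

4. If treated and vehicle kidneys read similarly high and staining is negative, call the signal background. A workable approach is to exclude kidney from quantitative comparisons, explain why, and report the staining. This leaves kidney without a quantitative result and does not rule out weak expression.

5. Attribute a high kidney reading to the reporter only when it exceeds vehicle kidneys and an independent readout, such as staining or reporter mRNA, agrees. Without those controls, report kidney as unresolved and do not call the promoter leaky on that reading.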